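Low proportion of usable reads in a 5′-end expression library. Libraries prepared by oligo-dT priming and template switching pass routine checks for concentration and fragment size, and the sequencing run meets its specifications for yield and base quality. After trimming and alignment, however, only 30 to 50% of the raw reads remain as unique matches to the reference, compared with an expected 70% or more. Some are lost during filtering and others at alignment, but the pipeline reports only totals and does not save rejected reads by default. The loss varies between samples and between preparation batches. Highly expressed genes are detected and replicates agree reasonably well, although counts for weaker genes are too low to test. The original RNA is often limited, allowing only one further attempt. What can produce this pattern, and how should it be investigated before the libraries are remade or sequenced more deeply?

The likeliest cause is insert-free or very short products, which can pass size checks and sequence well. Before remaking anything, rerun a million raw reads from a good and a poor library, saving the rejects at each step. Run FastQC, list the commonest sequences, and compare them with your oligos in both orientations.

1. Switching oligo joined to poly(A), primer or more switching oligo indicates reverse transcription artefacts. Reduce oligo-dT, and remove short cDNA before fragmentation or tag cleavage. Try 5′ biotin-TEG on the oligo-dT as well as the switching oligo, since it may hinder switching at the primer's end. With streptavidin capture, the final PCR must then need a handle unique to the switching oligo.
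2. Adaptors joined directly indicate dimers. Reduce adaptor and repeat size selection, which may rescue existing libraries.
3. Good inserts that align only after clipping indicate a processing problem. Trim barcodes, added Gs and adaptor read-through, or allow soft clipping.
4. Multimapping reads suggest rRNA or tags too short to place. Align against rRNA and organelle sequences, then enrich for poly(A) RNA or lengthen the reads as appropriate.
5. Short inserts ending in poly(A) suggest degradation. Check RNA integrity and re-extract if possible.
6. Complex unmapped reads suggest contamination or an unsuitable reference. BLAST a few dozen.

Next, estimate saturation by subsampling usable reads. If distinct molecules are still rising steadily, sequencing about twice as deeply is safer than spending the RNA. If they have plateaued, remake the libraries, but first prove the fix on expendable RNA at the same input, alongside a no-RNA control.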